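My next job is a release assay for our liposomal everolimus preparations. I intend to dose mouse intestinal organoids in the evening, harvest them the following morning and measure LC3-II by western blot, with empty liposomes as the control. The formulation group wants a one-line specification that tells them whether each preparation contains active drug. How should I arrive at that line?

I am tempted to write "LC3-II must increase", but autophagy consumes LC3-II as well as making it. Temsirolimus at 40 µM lowers the band in RCC4 renal carcinoma cells at 9–16 hours despite inhibiting mTOR. That doesn't tell me what everolimus will do in organoids, but it gives me a risk to check before I start rejecting preparations.

So I first need a preparation whose activity is independently established. I'll compare it with empty liposomes at my intended dose and harvest time, each with and without a short chloroquine exposure. Knowing the organoids' basal autophagy wouldn't let me skip this.

I'll probe for phospho-S6 and total S6 alongside LC3-II, reading S6 from the chloroquine-free samples because chloroquine can partly bring phosphorylation back. If phospho-S6 stays, I'll sort out the drug and delivery first.

At least three reference runs without chloroquine will give me the direction and range. My specification will then read: "LC3-II changes in the reference direction, within the reference limits, and phospho-S6 is lost with total S6 unchanged."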